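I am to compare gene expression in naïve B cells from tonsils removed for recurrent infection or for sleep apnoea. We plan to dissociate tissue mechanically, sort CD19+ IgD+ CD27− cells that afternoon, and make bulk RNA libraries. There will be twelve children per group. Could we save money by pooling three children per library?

Pooling assumes that I know what each tube holds, yet a few surface markers are my only evidence. Any selection by proxy can admit other cells, and if one group contributes more of them, a different mixture reads as altered gene regulation.

Here, infected tonsils might supply more CD27− memory cells, whose transcripts I would credit to naïve cells. Pooling would hide which children supplied them.

For tonsil this is only a suspicion, and even in blood, labs disagree. Drawn computationally on CITE-seq data, which measure surface proteins by sequencing, this gate can hold about 30% non-naïve cells (memory cells among them), varying with disease. Fluorescence-sorted cells from healthy adults appear about 95% unmutated, on thin evidence. Nobody knows why the estimates differ.

So I will keep the children separate and sequence each fraction's receptors, counting mutations per sequence. Naïve cells should have essentially none, and rerunning the sorting markers cannot tell me that. If contamination differs by group, it goes into a sensitivity analysis. I will consider extra CD20, CD21 and CD24 gates only if I find contamination, since they lose cells, have only computational support, and leave the disease bias in place.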